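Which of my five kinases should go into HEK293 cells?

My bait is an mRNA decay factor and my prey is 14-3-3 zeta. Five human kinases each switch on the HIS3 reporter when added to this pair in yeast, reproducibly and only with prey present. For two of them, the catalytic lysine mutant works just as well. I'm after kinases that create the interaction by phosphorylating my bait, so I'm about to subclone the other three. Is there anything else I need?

A sensitive growth reporter can look identical whether a kinase only holds bait and prey together or also phosphorylates the bait. Your other two are therefore undetermined, so subclone all five and their mutants.

Co-transfect bait with wild-type kinase, mutant or empty vector, checking that expression matches. Measure phosphoprotein stain per total protein on immunoprecipitated bait, and bound bait per input in a recombinant 14-3-3 pull-down. Keep kinases whose wild type beats both controls on both measures by more than replicate scatter, regardless of how their mutants behaved on plates.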